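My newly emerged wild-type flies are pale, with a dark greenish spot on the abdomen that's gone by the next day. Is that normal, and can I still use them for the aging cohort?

Yes, that's completely normal, and they're fine for your aging cohort. The spot is the meconium, waste left in the gut from metamorphosis, which shows through the abdomen until the fly passes it. The pale color is just new cuticle that hasn't yet hardened and darkened. Both tell you the flies are only hours old, so you know their age well.

To set up the cohort, I'd do the following:

- Clear the bottles and collect everything that emerges over the next 24 hours, counting that as day zero. Use uncrowded bottles of similar density, because larval crowding changes adult size and lifespan.
- Tip the new flies onto fresh food without anesthesia, since they're fragile while still soft. Give them two days to mature and mate.
- Sort the sexes under light CO2, keeping exposure to a few minutes, and house 15 to 20 per vial. About 100 to 150 per sex and condition is a good starting number. Leave the vials on their sides until the flies wake so they don't stick to the food.
- Keep them at 25°C and about 60 percent humidity on a 12-hour light, 12-hour dark cycle. Flip every two to three days, scoring deaths each time and recording escapees as censored.

If you want virgins instead, the spot is a handy marker. Separate the sexes within eight hours of clearing at 25°C, and check the female vials for larvae a few days later. Just don't mix virgin and mated females, because mating shortens their lifespan.

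When sexing pale flies, look for the sex combs on the male's front legs, as his dark abdominal tip won't be obvious yet.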